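How often does a score measure something its name leaves out? I've been reading about antibody targeting of gut bacteria, calculated by sequencing coated and uncoated cells. It can vary with the gap in sequencing depth between those fractions, perhaps because rare sequences are filtered more heavily from small libraries.

Then there is peptide splicing by proteasomes. Spliced products make up more of the product list from short substrates than from long ones, probably because fragments carrying an original end are plentiful and readily joined. Either way, an incidental difference between samples gets reported as biology.

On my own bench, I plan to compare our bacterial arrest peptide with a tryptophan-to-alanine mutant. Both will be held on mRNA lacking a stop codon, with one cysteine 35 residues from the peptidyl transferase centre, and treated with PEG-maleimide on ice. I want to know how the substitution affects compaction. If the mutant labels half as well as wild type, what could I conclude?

I too would be attributing a gap between samples to just one of the things that feed the measurement, when another could supply all of it. My version of depth or substrate length is the construct's labelling limit outside the tunnel, perhaps set by shielding there.

I'd be tempted to write "more compact". But 35 is already exposed in this peptide, and extended variants reach only about 25%, against wild type's 40–50%. A compact variant can sit that low too. I could report reduced accessibility and nothing about conformation.

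Read counts and lengths are already on file, whereas my nuisance quantity needs its own experiment. I'll walk the cysteine from 45 down to 20, five residues at a time, and find where each construct drops below half its own plateau. If the mutant stays near its plateau at 30 while wild type has collapsed, it protects fewer residues and is the more extended chain.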